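It is easy to conclude that a DNA-unwinding enzyme needs no fuel when a shortened version works without added ATP. More probably, nucleotide has stayed bound to it since it was made, surviving overnight dialysis. Further dialysis can bring the requirement back.

It is equally easy to think that purified human UDP-glucose dehydrogenase has a built-in delay before reaching full speed. The delay comes from an inhibitor picked up in the bacteria used to produce it, and disappears when an alkaline borate wash removes that passenger.

In each, what looks like a property of the sample may be a legacy of its preparation.

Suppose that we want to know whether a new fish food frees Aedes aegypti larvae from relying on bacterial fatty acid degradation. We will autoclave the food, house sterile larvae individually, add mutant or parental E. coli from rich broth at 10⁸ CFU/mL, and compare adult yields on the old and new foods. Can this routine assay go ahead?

One component is prepared in plenty and then tested for what it can do without. Whatever it brings along can stand in for what is missing. Here the cells correspond to the purified proteins, and their broth-derived nutrients to the bound molecules, although this cargo helps where the inhibitor hinders. The mutant could succeed on both foods, and we might credit the new food with the inoculum's work.

Revise the assay first. Heavy inocula hide this pathway's contribution, probably through ready-made metabolites, and washing won't empty a cell.

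1. On each food, test both strains at about 10³ and 10⁸ CFU/mL, verifying doses by plating.
2. Check that the parent supports development at the low dose, and titrate upwards if necessary.
3. Confirm similar proliferation in water and colonisation of fourth instars.
4. Call the pathway dispensable on the new food only if the low-dose confidence interval excludes a meaningful loss of adults.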